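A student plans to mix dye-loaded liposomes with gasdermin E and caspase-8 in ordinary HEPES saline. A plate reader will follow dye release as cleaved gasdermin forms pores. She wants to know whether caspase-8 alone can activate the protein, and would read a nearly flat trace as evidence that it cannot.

Why could a flat trace mislead her? Caspase-8 cleaves gasdermin E only weakly in neutral buffer, and does markedly better at pH 6.5.

What should she change? She should run matched wells at pH 6.5 and 7.4, each with enzyme-free and full-lysis controls. Because pH can also affect dyes and membranes, she should check the fraction cleaved on a gel.

What would little cleavage at pH 7.4 justify? It would describe that pH only. She should base her verdict on both conditions and specify the pH.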